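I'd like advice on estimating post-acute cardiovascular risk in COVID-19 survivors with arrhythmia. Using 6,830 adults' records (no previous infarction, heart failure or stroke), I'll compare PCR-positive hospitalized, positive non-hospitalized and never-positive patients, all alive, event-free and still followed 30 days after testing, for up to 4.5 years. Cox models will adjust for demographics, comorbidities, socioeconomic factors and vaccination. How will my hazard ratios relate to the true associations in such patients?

The 30-day eligibility step does more than start the clock, since it also removes early deaths and events, disproportionately among hospitalized patients. That could leave a hardier group and would understate risk counted from infection. Here, however, the question concerns post-acute risk in survivors, so being alive and event-free defines the intended population. Applying the same landmark to every group is appropriate. Early dropout could still introduce bias, but it would have to be common, unequal and strongly prognostic beyond the measured covariates to create or reverse a substantial association. Nothing described suggests that within a single month.

Grouping by hospitalization also sorts patients by frailty and arrhythmia severity. Adjustment will capture only part of this, so some excess risk may reflect who gets admitted. That limits causal attribution to the virus, but the adjusted association remains a real feature of these patients.

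The never-positive label will include some undetected infections, especially over 4.5 years. These will mostly be mild and should dilute the contrasts modestly, mattering most for a small association in the non-hospitalized group.

The hazard ratios should therefore approximate the true adjusted associations among arrhythmia patients alive and event-free at day 30, perhaps with slight attenuation, and there is no good reason to expect the exclusions to manufacture or reverse them. Follow-up should start at day 30 for everyone, with hospitalization status fixed by then. The estimates should be reported as average post-acute associations over follow-up in that survivor population.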